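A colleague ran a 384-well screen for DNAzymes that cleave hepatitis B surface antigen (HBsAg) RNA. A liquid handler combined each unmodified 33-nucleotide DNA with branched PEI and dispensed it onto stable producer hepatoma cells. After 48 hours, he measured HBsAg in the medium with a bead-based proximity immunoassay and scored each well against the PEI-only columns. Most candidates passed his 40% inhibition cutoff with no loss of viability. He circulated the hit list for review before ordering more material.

The order should wait, because an inactive DNA could pass this cutoff. Once bound to branched PEI, oligonucleotides of this size can take away roughly half of secreted HBsAg with no targeting or toxicity. PEI-only columns cannot reveal that, and neither would naked DNA or plasmid complexes. The loss occurs in the culture, so bead detection offers no protection.

He should rerun the plates with several non-targeting, single-stranded, unmodified 33-mers, dispensed at the library's dose and PEI-to-DNA mass ratio. Each candidate should then be scored as 1 − T/C, where T is its signal and C is the mean for those complexes on the same plate. A well at half of untreated scores zero if the controls also sit at half. The score assumes multiplying effects, so both values should also be shown against untreated wells.

This background has been characterized in few systems, and his controls must establish its size. Remaining hits should lower target RNA and work with another carrier, with uptake verified using a fluorescent oligo.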